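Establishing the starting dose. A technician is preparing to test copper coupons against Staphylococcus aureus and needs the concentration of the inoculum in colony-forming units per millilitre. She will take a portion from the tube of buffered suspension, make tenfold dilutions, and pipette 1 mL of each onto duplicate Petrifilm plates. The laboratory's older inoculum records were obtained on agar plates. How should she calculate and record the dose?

The sample comes straight from the tube, so these cells have neither met copper nor been lifted off a surface. That matters because the large disagreement between counting methods in copper testing arises when survivors are recovered from the metal. With some S. aureus strains, pressing a film onto copper gives far higher counts than swabbing it, and the two sets of results must be kept apart. Petrifilm's medium and incubation do not by themselves account for that difference, so it gives no reason to distrust a film used for an ordinary dilution count.

The usual procedure applies. Mix each dilution well, plate it, and incubate as the manufacturer directs. Select a dilution whose colonies fall within the film's stated counting range, average the duplicates, and calculate:

CFU/mL = mean colonies/(volume plated in mL × dilution).

Here the dilution is written as a fraction, such as 0.001 for a thousandfold dilution. Multiply the concentration by the volume to be applied, in millilitres, to obtain the dose per coupon.

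The technician should enter this value in the inoculum records as usual and proceed with the test.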